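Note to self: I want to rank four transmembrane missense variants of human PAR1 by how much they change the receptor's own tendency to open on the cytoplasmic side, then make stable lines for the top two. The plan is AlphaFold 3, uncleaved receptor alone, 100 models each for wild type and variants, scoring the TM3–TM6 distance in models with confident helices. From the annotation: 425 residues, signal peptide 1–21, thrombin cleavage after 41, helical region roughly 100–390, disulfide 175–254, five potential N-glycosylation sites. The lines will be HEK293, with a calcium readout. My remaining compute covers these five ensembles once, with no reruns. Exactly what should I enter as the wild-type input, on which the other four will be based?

The score is a distance between two helices in a predicted structure, so it will respond to anything in the input that encourages AlphaFold to separate them. I want that to be the substitution, which makes me wonder what else in these 425 residues could do it.

The main candidate begins at residue 42, because PAR1 carries its own agonist. In cells, that segment stays inactive until thrombin exposes its amino terminus, but the predictor need not respect that chemistry. It could dock the uncleaved segment and favour an open receptor in all five ensembles, compressing their differences. Alternatively, docking could vary between variants and masquerade as intrinsic opening. Filtering for confident helices would not help, since an agonist-bound bundle could be perfectly confident.

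Removing only the signal peptide eliminates a spurious hydrophobic helix but leaves that risk. Starting at 42 is worse, as it supplies the activated receptor. Starting near 90 removes the agonist while leaving a short lead into the first helix.

At the other end, the flexible tail could settle into the cytoplasmic cavity and prop it open. That seems less likely, but ending at 390 costs little and should preserve helix 8. Both disulfide cysteines remain, and I expect them to pair unaided. Glycans would sit on the opposite face from the measurement, so I see no reason to add them. A G protein would impose the very opening being scored.

I would enter human PAR1 residues 90 to 390 as a single chain, without ligands, glycans or partners, with templates off and identical seeds and alignment homologues across all five inputs. The stable lines should still express full-length receptor. Before submitting, check each substitution against the new numbering, which is the native position minus 89. I am fairly confident this is the right input, but much less sure that model frequencies will predict the ranking in cells.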